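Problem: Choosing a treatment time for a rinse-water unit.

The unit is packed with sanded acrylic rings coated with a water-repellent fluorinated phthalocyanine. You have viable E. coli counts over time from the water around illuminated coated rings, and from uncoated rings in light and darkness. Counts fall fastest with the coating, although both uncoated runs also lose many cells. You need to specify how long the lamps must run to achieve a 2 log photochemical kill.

Likely source of error: Subtracting the uncoated loss can make the specified time too long. Bacteria stick to sanded acrylic, but a fluorinated coating can almost abolish that loss. You would be deducting a background that the working unit lacks.

Remedy:

1. Run coated rings in darkness, with all four conditions matched and at least in triplicate.
2. At each time, calculate L = log10(initial count / final count).
3. Calculate the photosensitized effect, E = (coated lit L − coated dark L) − (bare lit L − bare dark L), assuming independent losses.
4. If E rises linearly with time, divide 2 by its slope to get the treatment time. Confirm this in the intended packing, since transport to the surface can limit killing.

When the coated dark loss is negligible and the bare runs agree, use essentially the entire coated lit reduction. Wrongly deducting a loss of half the cells costs 0.3 log.

Evidence for reduced adhesion is narrow, so repeat the dark run after fouling. If its loss is substantial, recover and plate attached cells and compare total survivors.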